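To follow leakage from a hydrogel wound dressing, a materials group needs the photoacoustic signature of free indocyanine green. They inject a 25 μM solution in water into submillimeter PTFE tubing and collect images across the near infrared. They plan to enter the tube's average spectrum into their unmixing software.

**1. Does that average represent free dye?**

It probably does not. Dye coats PTFE and apparently aggregates, giving more equal bands and a redshift of around 20 nm, though that figure is thinly supported.

**2. What would reveal this?**

Image absorbance-matched copper and nickel sulfates alongside it in identical tubes. A dye ring next to filled sulfate circles indicates coating.

**3. How is scanner error excluded?**

Divide background-subtracted, whole-tube spectra by copper's signal and multiply by copper's cuvette absorbance. If nickel reproduces its cuvette spectrum while the dye does not, suspect the container and discard that reference.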